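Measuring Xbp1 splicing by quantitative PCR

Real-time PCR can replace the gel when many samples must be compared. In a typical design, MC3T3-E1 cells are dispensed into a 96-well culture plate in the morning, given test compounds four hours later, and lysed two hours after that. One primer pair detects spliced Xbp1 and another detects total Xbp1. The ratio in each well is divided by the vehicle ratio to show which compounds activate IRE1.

Ratios obtained this way reflect both the compound and the plating. As MC3T3-E1 cells attach and spread, they splice a substantial share of their Xbp1, most strongly about 6 hours after seeding, and return to baseline by 24 hours. Detaching them without trypsin does not prevent this. Dividing by the vehicle value therefore uses an inflated denominator, which can conceal weak activators whatever the instrument. Dispense the cells at least 24 hours before dosing, keep them subconfluent, and confirm that vehicle ratios match those of a culture undisturbed for about 48 hours.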